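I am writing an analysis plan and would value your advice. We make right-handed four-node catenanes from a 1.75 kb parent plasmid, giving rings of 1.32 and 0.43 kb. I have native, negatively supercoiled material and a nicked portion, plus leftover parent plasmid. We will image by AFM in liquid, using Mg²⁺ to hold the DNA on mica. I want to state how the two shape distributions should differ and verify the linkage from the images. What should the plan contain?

Your working prediction should be that nicked catenanes cluster more and supercoiled ones lie more open. Equating supercoiling with compactness overlooks both the surface and the link.

1. Measure what deposition removes. Image the parent plasmid, supercoiled and nicked, in your exact buffer, and count self-crossings. Native supercoiling should give around seven or eight at this length, but expect most to disappear. Although ΔLk = ΔTw + Wr is fixed, adsorption can trade writhe for twist. Nickel preserves more writhe, while magnesium separates crossings better for tracing.

2. Add the effect of linking. A right-handed link induces positive writhe in the larger ring. When nicked, it can form a positive loop encircled by the smaller ring, drawing the crossings together. Negative supercoiling works against this. If step 1 shows few plectonemes, commit to the prediction above, and do not describe open molecules as relaxed.

3. Score shapes before excluding anything. Count crossing regions and the branches from each, then assign open, taut, bow-tie, clustered or unclassified. Several crossings can merge into one region, and discarding untraceable molecules would preferentially remove clusters.

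4. Trace molecules with separated crossings. Use 0.5–1 nm pixels and require contour lengths within about 7% of expectation.

5. Assign each crossing. Take height profiles along both duplexes. The one with the larger full width at half maximum lies on top. Compute reliability as 1 − (smaller width / larger width), distrust values under about 0.26, and recalibrate that threshold on hand-labeled crossings.

6. Test the assigned topology. With per-crossing accuracy p, all four calls are right with probability about p⁴, which is under half at roughly 80% accuracy. Flip the weakest call and see whether the topology changes.

State that the mechanism is plausible but not independently confirmed. Your construct resembles the one geometry known to behave this way. Left-handed links, much larger rings or stickier surfaces would need their own comparison.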